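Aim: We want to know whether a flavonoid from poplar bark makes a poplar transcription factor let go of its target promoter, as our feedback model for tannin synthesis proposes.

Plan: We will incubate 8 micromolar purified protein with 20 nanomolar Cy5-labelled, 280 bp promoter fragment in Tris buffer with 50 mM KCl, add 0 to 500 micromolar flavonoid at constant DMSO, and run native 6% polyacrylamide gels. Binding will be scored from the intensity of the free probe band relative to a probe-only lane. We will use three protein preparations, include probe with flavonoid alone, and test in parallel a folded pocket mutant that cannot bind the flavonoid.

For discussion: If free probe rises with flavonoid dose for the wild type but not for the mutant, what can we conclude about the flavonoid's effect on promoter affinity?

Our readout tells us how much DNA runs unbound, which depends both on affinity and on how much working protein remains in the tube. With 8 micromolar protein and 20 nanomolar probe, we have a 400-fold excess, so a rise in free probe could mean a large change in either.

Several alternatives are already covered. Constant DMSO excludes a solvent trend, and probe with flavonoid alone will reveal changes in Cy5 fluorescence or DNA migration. Neither tells us where the probe is when it is absent from the free band. With so much protein, a long fragment and only 50 mM KCl, much of it could be in protein and DNA aggregates that never enter the gel. If the flavonoid makes the protein less prone to aggregate, free probe would rise with dose while the soluble promoter complex stayed as stable as before. That effect would require the pocket just as true release would, so the mutant cannot distinguish them, and all three preparations could agree.

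The result would therefore leave promoter affinity undecided. We should scan the wells along with the lanes and account for all the input probe as free, discrete complex, smear, well signal or missing. Release predicts that the discrete complex loses what the free band gains, while solubilization predicts a gain from trapped or missing material. Before claiming weaker binding, we should compare dissociation constants with and without flavonoid in solutions cleared by spinning, lowering the protein concentration if much of it pellets.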